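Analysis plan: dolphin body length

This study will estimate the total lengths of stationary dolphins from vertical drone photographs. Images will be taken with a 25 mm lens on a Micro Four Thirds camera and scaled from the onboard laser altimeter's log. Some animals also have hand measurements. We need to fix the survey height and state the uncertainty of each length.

Effective height error over water can be several times an altimeter's rating, roughly 0.3–0.4 m against 0.1 m, and it dominates length error for straight animals photographed low. We will therefore give up some image detail and provisionally survey at 45 m, anticipating a half to a third of the spread at 16 m and little change in bias. Since this expectation is thinly supported, we will photograph the hand-measured animals in separate hovers at several heights. The mean and standard deviation of their relative errors will determine the final height and our reported uncertainty.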